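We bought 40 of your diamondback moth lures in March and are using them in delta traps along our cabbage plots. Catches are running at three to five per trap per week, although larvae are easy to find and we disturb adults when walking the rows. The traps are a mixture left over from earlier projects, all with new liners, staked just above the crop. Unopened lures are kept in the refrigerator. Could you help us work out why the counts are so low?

The likeliest cause is the reused traps. Plastic and card absorb pheromone, and traces from another species' lure can deter diamondback males even with a new liner. I would replace them with new deltas kept for this species alone, since washing is unreliable.

There are three other possibilities:

- The lures may be spent. If they have been out since March, replace them, then change them every four weeks, or sooner in hot weather. Sealed, refrigerated stock should be fine.
- Placement may be costing you moths. They fly low, so keep the entrances clear and level with the crop top, with traps a few meters into the plot and aligned with the evening wind.
- Our blend may suit your population poorly, as responses vary by region, or the lot may be faulty.

To separate these, set out three groups of three traps: old traps with current lures, old traps with fresh lures, and new traps with fresh lures. Intermix them at least 20 m apart, change gloves between lures, and count after a week. If only the new traps improve, it is contamination. If both groups with fresh lures improve, it is lure age.

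If all stay low, send us the lot number and try another supplier's lure alongside ours. Meanwhile, base spray decisions on larval counts.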